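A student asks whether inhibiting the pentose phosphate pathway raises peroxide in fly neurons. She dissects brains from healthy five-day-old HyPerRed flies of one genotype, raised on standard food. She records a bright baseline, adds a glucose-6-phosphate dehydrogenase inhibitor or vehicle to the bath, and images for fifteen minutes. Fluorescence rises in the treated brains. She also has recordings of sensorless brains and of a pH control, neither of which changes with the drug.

**1. When can impaired antioxidant metabolism make a sensor comparison misleading, and does that apply here?**

The concern arises when the impairment lasts for days or weeks. Protein sensors may then lose fluorescence beyond what ageing causes, so stressed tissue can appear to contain little peroxide. The evidence is limited, but such experiments warrant response checks in each genotype at each age and an independent late damage marker. These brains, however, had normal metabolism until the drug entered the bath, and exposure lasted fifteen minutes. There was no prolonged disruption, and the signal began bright and increased. The usual comparison with baseline is appropriate, with no need for an age series or late staining.

**2. How should she analyse the recordings?**

She should correct any movement, select the same anatomical region in every brain and confirm that no pixels reach the detector's ceiling. Next, she should subtract the background measured in sensorless brains at the same settings. For each brain, she should average the frames before addition to obtain F0, then calculate (F − F0)/F0 for every later frame. This accounts for differences in starting expression. She should average that value over one window applied to all recordings, such as the last three minutes. Finally, she should compare inhibitor with vehicle, treating each brain as one replicate, and report the difference with a confidence interval. The vehicle group accounts for bleaching and drift after dissection.

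**3. What can she conclude if the rise exceeds that with vehicle?**

She can conclude that brief exposure to the inhibitor raises neuronal peroxide, as reported by HyPerRed. Her existing controls argue against drug fluorescence or a pH shift as the explanation. She should present the result as a relative change over fifteen minutes, since she has not calibrated the signal to a concentration.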